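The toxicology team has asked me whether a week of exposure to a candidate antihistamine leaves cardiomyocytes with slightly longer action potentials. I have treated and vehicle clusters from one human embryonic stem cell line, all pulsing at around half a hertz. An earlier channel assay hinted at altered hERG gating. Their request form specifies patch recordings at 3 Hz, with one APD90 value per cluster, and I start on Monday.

That form could produce false reassurance. At 3 Hz each cycle lasts only 333 ms, so the most affected clusters may never follow. Even slow pacing might conceal prolongation, probably by triggering beats before treated and vehicle cells drift to different late-diastolic voltages.

I will therefore register spontaneous and paced APD90 as joint endpoints and split alpha between them. Each cluster gets two undisturbed minutes without holding current, followed by about a minute at 1 Hz and a slower train if it stays captured. Faster trains come last, with dropouts reported by treatment.

Both modes get a full analysis over at least ten steady beats in a row, covering APD20, APD50, APD90, cycle length, amplitude, upstroke velocity, trough voltage and take-off voltage. If treatment slows beating, I will compare clusters whose cycle lengths overlap.

Raised take-off that pacing abolishes, a sluggish upstroke and extended APD20 would suggest a diastolic effect. I am extrapolating from thin evidence on genetic variants, so I would measure deactivation before claiming that mechanism.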